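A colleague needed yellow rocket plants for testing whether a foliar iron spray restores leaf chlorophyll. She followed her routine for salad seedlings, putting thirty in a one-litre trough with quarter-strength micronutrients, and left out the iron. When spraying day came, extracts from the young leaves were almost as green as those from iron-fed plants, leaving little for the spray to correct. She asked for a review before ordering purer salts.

Change the growing conditions before buying anything. In Arabidopsis, iron-starved roots take in extra manganese and zinc through their iron-uptake system, which seems to cause some of the chlorosis. Your crowded trough and diluted micronutrients both cut that supply, so green leaves need not indicate stray iron. Restore both metals to full Hoagland strength and try one plant per 400 ml alongside denser troughs, each with matching iron-fed controls. Rocket may behave differently, so let the chlorophyll readings decide which density you use for the spray test.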